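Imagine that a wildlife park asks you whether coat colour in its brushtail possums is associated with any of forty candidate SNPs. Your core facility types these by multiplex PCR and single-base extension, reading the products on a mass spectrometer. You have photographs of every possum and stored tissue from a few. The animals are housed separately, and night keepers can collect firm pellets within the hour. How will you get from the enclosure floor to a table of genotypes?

Most of you would freeze the pellets and pare off the outside later, reasoning that the possum's cells are there. You have the location right, but that route can cost you more than half your calls. The spectrometer cannot rescue you, because it needs a PCR product, and PCR needs host template.

Instead, have the keeper collect those cells on the spot. Supply a tube in which the pellet can tumble, already holding the lysis buffer for your kit's first step. The keeper shakes the pellet without crumbling it, lifts it out and puts the liquid at −20°C. You extract from that liquid alone within the month. And do insist on shaking, because a pellet that just sits in buffer gives you little advantage.

How will you know it worked? DNA concentration won't tell you, since it counts food and microbes too. Count each animal's failed assays and divide by forty. Support across species and instruments is limited, so first check washes against your stored tissue, then hold every keeper to one shaking routine.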